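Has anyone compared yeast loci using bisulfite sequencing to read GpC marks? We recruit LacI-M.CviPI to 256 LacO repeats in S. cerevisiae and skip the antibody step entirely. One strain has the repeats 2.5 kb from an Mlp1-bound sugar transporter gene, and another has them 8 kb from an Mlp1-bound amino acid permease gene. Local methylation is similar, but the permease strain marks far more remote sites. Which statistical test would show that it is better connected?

No test can separate gene from spacing in that design. Repeats within about 3 kb of a pore anchor can yield several-fold to over tenfold fewer remote contacts, probably through restricted motion, while local marking stays intact. This happens in the cell, so bisulfite readout inherits it.

Measure from each insertion to its nearest Mlp1 peak, looking both ways. Remake the transporter strain so both distances match at around 8 kb, then compare again. Evidence for the exact distance is limited, so confirm any remaining difference with another insertion.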